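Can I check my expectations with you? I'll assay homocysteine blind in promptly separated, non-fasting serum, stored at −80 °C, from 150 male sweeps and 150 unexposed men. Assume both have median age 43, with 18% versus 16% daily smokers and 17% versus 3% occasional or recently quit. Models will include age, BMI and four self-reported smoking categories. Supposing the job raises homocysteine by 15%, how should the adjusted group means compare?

I picture a homocysteine molecule just after the blood is drawn. It is probably disulfide-bound to albumin, and while the tube clots, blood cells keep exporting more, raising the level by roughly 10% an hour at room temperature. To erase or double the job effect, one group's tubes would have to wait over an hour longer. With prompt separation, I expect only a small addition in both groups. Once away from the cells, the molecule may swap disulfide partners, but it keeps well at −80 °C, and the reduction step in a total homocysteine assay recovers those forms.

Before the draw, it may have been formed from the methionine in a recent meal. Ordinary meals move the level by a few percent, perhaps 10% some hours after a protein-rich one. The groups would need very different eating and sampling patterns for that to rival 15%, so I expect mainly extra scatter.

I also wonder about smoking, which raises homocysteine and is imperfectly self-reported. Daily smoking is nearly balanced, however, and the excess of occasional or recent smokers is 14 percentage points. Even if those men ran 10% higher, the group mean would move by only about 1.4% before adjustment, and less afterwards.

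I would therefore expect the sweeps' adjusted mean to be about 15% higher, for example 13.8 against 12.0 µmol/L. Assuming a typical spread of around 30%, the 95% interval would be roughly 7% to 23%, so the difference should usually be detectable with 150 men per group.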